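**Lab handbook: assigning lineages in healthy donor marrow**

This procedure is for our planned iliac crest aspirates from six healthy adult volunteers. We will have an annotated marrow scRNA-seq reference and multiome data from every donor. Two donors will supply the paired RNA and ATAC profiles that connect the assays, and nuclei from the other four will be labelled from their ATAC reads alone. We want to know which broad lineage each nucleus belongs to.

A quick run on peaks would put more nuclei in the wrong lineage. In healthy human marrow, gene activity (accessibility pooled by gene) gives fewer broad errors with both Seurat bridge integration and partial least squares.

1. **Keep the two donors as the bridge.** The advantage applies to transfer through paired cells.
2. **Build gene activity matrices for all six donors.** This is the choice that matters most. Count fragments over gene bodies plus 2 kb upstream, a customary window. Reduced noise is the likely but unproven reason it helps, and peaks may just need more tuning or bridge cells.
3. **Match gene definitions and normalization throughout.** Features must mean the same thing in bridge and query.
4. **In Seurat, compute the bridge's ATAC reduction from gene activity.** Reusing a peak reduction would bring back the old input.
5. **Project the other four donors into it and transfer labels.** Partial least squares has similar error on this input, so there is little reason to switch tools.

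Use these labels unless peaks consistently do at least as well on our own held-out batches.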